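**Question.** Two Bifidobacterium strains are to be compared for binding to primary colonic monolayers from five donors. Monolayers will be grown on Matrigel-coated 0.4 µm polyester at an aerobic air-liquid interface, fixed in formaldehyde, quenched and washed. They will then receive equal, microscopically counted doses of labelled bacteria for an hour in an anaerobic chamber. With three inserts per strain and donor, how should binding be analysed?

**Model answer.** Unequal inocula are the obvious concern, but the doses are counted and matched.

The design also takes a preparation established in mild conditions into harsher ones, where hidden requirements can become limiting. Living colonic sheets on this support can die and detach under anoxia with bacteria. If that happened here, any analysis would confuse weak binding with loss of the surface being bound.

However, that breakdown needs living cells to be stressed. These complete their growth in air, where the membrane is adequate, and are fixed before meeting either challenge.

The standard inserts and ordinary analysis therefore stand. Count bound bacteria per unit area, average the three inserts for each strain and donor, and compare strains as five pairs. Report the mean paired difference with its confidence interval, treating donors as the independent replicates.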